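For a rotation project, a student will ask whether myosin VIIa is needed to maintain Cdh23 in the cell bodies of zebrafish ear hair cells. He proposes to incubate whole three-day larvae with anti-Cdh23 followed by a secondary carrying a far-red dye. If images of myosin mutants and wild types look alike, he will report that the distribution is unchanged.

The dye is attached directly to the secondary, yet the question concerns cell bodies, where Cdh23 is too faint for such detection.

**1. What would matching images mean?**

They would say nothing about cell-body loss. Both genotypes show labelled bundles and dark cell bodies with this stain. The bundles make it look trustworthy, but wild type offers no cell-body signal for the mutant to lose.

**2. What does more sensitive detection show?**

It reveals a wild-type cell-body pool whose staining is greatly diminished in these mutants. The reason is unsettled, and amplified brightness does not measure fold changes in protein. With a different antigen, he would first compare both methods in wild type, including target-deficient and no-primary controls.

**3. What should he do here?**

He should apply primary at 1:500 and then biotinylated secondary at 1:250, each overnight at 4°C. Avidin-biotin-peroxidase complex follows for 25 minutes, then fluorescent tyramide at 1:50 for 20 minutes, with washes between reagents. He should develop both genotypes alike and base his report on the amplified cell-body signal, scored separately from bundles.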